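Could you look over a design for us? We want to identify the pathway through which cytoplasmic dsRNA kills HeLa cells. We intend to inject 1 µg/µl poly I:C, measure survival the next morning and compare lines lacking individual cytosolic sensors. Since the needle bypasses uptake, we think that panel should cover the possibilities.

Add TRIF, the adaptor for endosomal TLR3. Even with needle delivery, HeLa cells need it together with PKR for full, rapid killing. Your panel would find PKR and miss its partner.

Give priority to parental, PKR knockout, TRIF knockout and double knockout cells, and film them, since most parental cells die within about six hours. PKR loss prevents efficient killing, TRIF loss gives some protection, and losing both gives complete protection.

Then rebuild the response in PKR knockouts carrying gyrase B–PKR. Apply 10 nM coumermycin A1 to activate the kinase, 5 µg/ml poly I:C in the medium to engage TRIF, or both, and watch for 12 hours. Expect to lose about half, few and nearly all, respectively. PKR makes TRIF signalling deadly at least in part by reducing cFLIP, so blot both isoforms and cleaved caspase 8 at 3 hours.

Finally, pretreat for six hours with 20 µM chloroquine, confirming that stress granules still form. This reduces death after injection, although it doesn't prove that TLR3 is the sensor. Start making the double knockout now.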